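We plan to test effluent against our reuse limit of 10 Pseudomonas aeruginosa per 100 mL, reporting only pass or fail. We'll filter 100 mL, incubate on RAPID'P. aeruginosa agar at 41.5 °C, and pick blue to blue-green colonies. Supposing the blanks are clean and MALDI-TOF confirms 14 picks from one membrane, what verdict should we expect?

Contaminated equipment would be most people's first thought, but clean blanks answer that. Your picking rule does exclude colonies unexamined, and such rules undercount whenever real cases lack the required look. That may well happen here, since most true effluent colonies on this agar are brown-tinged. Purely blue or green ones are mostly other species, so a full count would include brown and use restreaking, which removes about a quarter of presumptives while sparing nearly all true ones.

To change your verdict, however, an undercount would have to leave you within the limit. Your 14 would be individually identified and already over it, and overlooked colonies could only add to them. Run it as planned and, on that result, report a fail.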